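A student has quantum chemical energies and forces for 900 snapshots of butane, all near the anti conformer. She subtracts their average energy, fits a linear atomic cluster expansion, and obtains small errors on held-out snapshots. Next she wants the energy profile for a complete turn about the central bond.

**What has her subtraction assumed?**

Interactions vanish when atoms separate, leaving only the constant she subtracted. Her model therefore considers fourteen free atoms as stable as butane.

**Why does that matter when no bond breaks?**

The reference reshapes the surface outside the data. With no deep binding well required, the energy may fall where an eclipsed barrier belongs.

**What should she change?**

She should compute isolated carbon and hydrogen in their ground spin states with unchanged settings, fix the one-body terms there, and refit without centering or an intercept, accepting slightly higher held-out errors.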